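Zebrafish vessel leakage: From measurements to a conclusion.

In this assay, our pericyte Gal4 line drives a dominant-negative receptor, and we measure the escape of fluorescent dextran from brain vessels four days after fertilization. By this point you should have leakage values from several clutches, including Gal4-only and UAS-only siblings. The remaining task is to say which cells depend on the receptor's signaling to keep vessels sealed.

Find out which cells the line reaches before crediting pericytes. It may also be active in smooth muscle or fibroblasts, and sibling controls would look normal either way.

1. Cross it to a UAS nuclear reporter, because overlapping processes around vessels are hard to count.
2. Image the assayed brain region on day four under identical rearing conditions, because expression in the trunk or in older fish may differ.
3. Classify cells by position, shape and independent markers before viewing the reporter. Otherwise, anything fluorescent gets called a pericyte.
4. Compute coverage for each type as its labeled cells over its total cells. Compute specificity as labeled pericytes over all labeled cells. Good coverage can coexist with poor specificity.
5. Attribute the leakage to Gal4-expressing cells and list every substantially labeled type, since each remains a possible cause until tested.
6. For a narrower claim, use another verified driver or block the extra population with Gal80, confirming that it is spared. Leakage that persists then supports a requirement in pericytes.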